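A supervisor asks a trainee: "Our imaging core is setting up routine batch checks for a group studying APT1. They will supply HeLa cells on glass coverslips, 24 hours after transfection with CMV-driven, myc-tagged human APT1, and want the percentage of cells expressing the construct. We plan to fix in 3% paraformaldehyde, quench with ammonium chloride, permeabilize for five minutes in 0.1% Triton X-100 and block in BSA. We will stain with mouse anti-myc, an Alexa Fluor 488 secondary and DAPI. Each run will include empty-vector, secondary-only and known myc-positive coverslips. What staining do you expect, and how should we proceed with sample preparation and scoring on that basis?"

We start with the protein. APT1 is a small, soluble thioesterase that associates reversibly with membranes, so under a CMV promoter we expect cytoplasmic staining of widely varying brightness, possibly with Golgi, plasma membrane and some nuclear signal. From memory, there is also a substantial mitochondrial pool, though results on this differ between labs, so we should not reject a tubular or punctate pattern as an artefact. Since we are asked only whether each cell expresses the construct, any of these distributions counts.

Could our preparation turn a positive cell negative? A soluble protein can wash out, but we crosslink with paraformaldehyde before adding detergent, which should retain plenty of it. An epitope inside an organelle could be missed after very gentle permeabilization, but five minutes in 0.1% Triton generally opens internal membranes too, including those of mitochondria. Even partial masking would mainly dim an abundant signal. The weakest expressers may fall below detection, as in any immunostain, so our number means detectably expressing cells.

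Could we turn a negative cell positive? HeLa cells contain endogenous c-Myc, which the antibody may recognize, but that signal is usually faint and nuclear, and our empty-vector coverslip measures it along with autofluorescence. The secondary-only coverslip reveals nonspecific secondary binding, and the known positive lets us distinguish failed staining from failed transfection.

That leaves the counting. We choose fields in the DAPI channel so that bright cells do not attract us, keep exposure fixed within each run, and call a cell positive when its signal exceeds a threshold set on the empty-vector coverslip. With 400 cells, our binomial uncertainty is at worst about five percentage points either way, which is adequate for a batch check.

We have little risk of a misleading percentage here, so we prepare the coverslips exactly as planned and report myc-positive cells over total DAPI-stained cells, whatever the subcellular pattern.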